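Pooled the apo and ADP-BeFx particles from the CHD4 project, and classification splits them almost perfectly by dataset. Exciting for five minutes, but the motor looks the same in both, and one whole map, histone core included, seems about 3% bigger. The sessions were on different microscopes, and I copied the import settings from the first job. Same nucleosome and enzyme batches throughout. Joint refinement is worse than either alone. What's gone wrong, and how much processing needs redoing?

The second dataset almost certainly has the wrong pixel size. A histone core doesn't swell by 3%, so classification is sorting by magnification, and joint refinement is averaging two differently sized objects. You need to redo CTF estimation onward for that dataset, plus everything pooled, but you can keep your picks.

1. Check each session's pixel size, voltage, spherical aberration and dose against the facility records. Then fit the same crystal structure's histone core into each map in ChimeraX, varying the voxel size to maximize correlation. Calibrate both, since nominal values can be off by a percent or two. The oversized map should need a voxel size about 3% smaller.

2. Reimport with the correct values. Motion correction can usually stay if only the pixel size was slightly wrong, but rerun it if the voltage or dose was wrong, because those affect dose weighting.

3. Repeat CTF estimation. A 3% pixel error gives roughly a 6% defocus error while the fits still look convincing, so editing the map header isn't enough.

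4. Re-extract onto a common pixel size and box, choosing even box sizes that cover the same physical width. For example, 300 pixels at 1.06 Å and 292 at 1.09 Å, resampled to 300, match to about 0.1%. Check that imported coordinates still land on the particles.

5. Refine each dataset alone, with CTF refinement including anisotropic magnification, and redo any polishing. Once the cores superimpose, merge as separate optics groups and classify afresh. If a split by microscope persists across the whole particle, check the residual scale and the detector MTF settings.

The matching motors are a separate question, which the scale error may have obscured. Align on the nucleosome, run focused classification on the ATPase without alignment, and compare lobe closure and nucleotide density in the separate reconstructions. If both are open and empty, suspect incomplete ADP-BeFx occupancy before concluding that nucleotide makes no difference.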